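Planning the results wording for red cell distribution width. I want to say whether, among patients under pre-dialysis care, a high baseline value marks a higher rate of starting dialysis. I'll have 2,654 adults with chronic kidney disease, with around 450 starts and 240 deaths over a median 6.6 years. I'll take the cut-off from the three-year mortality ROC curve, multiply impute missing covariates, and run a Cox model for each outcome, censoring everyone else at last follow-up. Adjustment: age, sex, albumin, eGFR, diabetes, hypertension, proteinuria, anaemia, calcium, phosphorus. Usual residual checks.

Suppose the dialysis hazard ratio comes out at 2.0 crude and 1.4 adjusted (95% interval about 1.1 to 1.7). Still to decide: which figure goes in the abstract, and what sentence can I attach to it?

The adjusted 1.4 goes in the abstract: "Among adults under pre-dialysis care, high baseline red cell distribution width was associated with a higher rate of starting dialysis (adjusted cause-specific hazard ratio 1.4, 95% CI 1.1 to 1.7)." The crude 2.0 belongs in the results table, since much of that excess reflects differences in the covariates, such as eGFR and anaemia.

Does it matter that patients who die can no longer start dialysis? It would if I were claiming what proportion eventually start, because treating deaths as censored overstates cumulative incidence. My question is about the rate among people still alive and not yet on dialysis, and a Cox model with follow-up ending at death estimates exactly that. The 240 deaths therefore leave the sentence intact.

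Around 450 starts comfortably support eleven or so terms, and the cut-off comes from mortality, so it has not been tuned to the dialysis result. I'll state the cut-off and adjustment variables alongside the estimate of a roughly 40% higher rate.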